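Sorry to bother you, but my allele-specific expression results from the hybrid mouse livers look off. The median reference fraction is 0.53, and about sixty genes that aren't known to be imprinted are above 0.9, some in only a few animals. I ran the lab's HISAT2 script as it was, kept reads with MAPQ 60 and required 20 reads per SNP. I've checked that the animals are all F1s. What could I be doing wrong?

My best bet is reference mapping bias. A median of 0.53 is typical of it, and MAPQ 60 filtering can remove one allele almost entirely where it also matches a pseudogene or paralogue.

First set aside mitochondrial and X-linked genes. Then realign to a genome with strain SNPs N-masked and assign reads with SNPsplit, using --no-softclip. Add --known-splicesite-infile and --no-temp-splicesite, because HISAT2 otherwise learns junctions as it runs, so which reads count as unique can vary between animals.

For surviving outliers, compare SNPs within each gene. One discordant SNP suggests a wrong genotype, which parental or F1 DNA reads would expose. Sporadic outliers near your 20-read cutoff suggest PCR duplicates, so deduplicate and recount. Consistent skew that follows the strain in reciprocal crosses is probably real cis regulation.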